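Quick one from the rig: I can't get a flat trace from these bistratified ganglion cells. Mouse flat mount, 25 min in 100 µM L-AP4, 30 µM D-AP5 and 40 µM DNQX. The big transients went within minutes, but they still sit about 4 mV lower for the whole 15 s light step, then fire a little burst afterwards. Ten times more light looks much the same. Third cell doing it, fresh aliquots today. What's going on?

My best bet is residual OFF pathway drive, because 40 µM DNQX can leave the GluK1 kainate receptors on OFF bipolars partly working. Light removes a little tonic excitation, so the cell sits lower and then bursts when it returns. An already saturated response would change little with more light. This leak may not occur in every cell type or preparation, so check it in yours.

1. Tighten the block first. Add the GluK1 antagonist ACET at 1 µM (or 10 µM UBP310) and repeat the 15 s step. Losing both the dip and the burst supports this explanation, especially if they persist in cells left equally long in the original cocktail. If you have neither kainate blocker, take DNQX to 100 µM. If some response remains, raise D-AP5 to 100 µM, since 30 is lowish.

2. If it survives, test for inhibition with a rebound burst. Try 1 µM strychnine and 100 µM picrotoxin. Melanopsin could drive this through coupled amacrine cells, but I'd expect a slow onset and a response that outlasts the step.

3. If neither works, try 100 µM meclofenamic acid for input through gap junctions. Leave it until last, as it takes 20 to 30 minutes and is hard on cells.

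If you're still on the cell, voltage clamp it and repeat the step. Lost excitation gives an outward current near the chloride reversal potential that vanishes near 0 mV, whereas added inhibition grows towards 0 mV.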